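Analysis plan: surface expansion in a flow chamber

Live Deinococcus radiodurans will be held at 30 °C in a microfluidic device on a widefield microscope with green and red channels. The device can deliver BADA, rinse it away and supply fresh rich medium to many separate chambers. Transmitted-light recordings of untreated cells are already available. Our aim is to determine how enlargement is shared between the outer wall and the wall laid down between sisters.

Growth will be read from length changes, because a 30-minute BADA pulse leaves this organism's septa essentially unlabeled even as they grow. An intensity map would miss their contribution.

We will perfuse about 30 µM BADA for 30 minutes, include 15 µM Nile Red for the last 15, and rinse. Some chambers will be imaged immediately to verify green peripheries and red-only septa, since support for this pattern is narrow. Others will stay unilluminated for one measured doubling, to avoid light-induced arrest.

Each time point will comprise 40–50 symmetric, newly separated pairs lacking fresh ingrowth, from independent cultures. Baseline measurements will cover one cell's fully green outer wall and its septum. Final measurements will cover the green and red-only exterior of a daughter pair, omitting the new septum.

Ellipses fitted to the membrane signal will give arcs as ∫√(a²sin²t + b²cos²t) dt, for semi-axes a and b and parametric angle t. Mann–Whitney tests will assess green gain (peripheral growth) and red-only gain (septum-derived growth). Both readings require normal doubling and label that remains in place.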